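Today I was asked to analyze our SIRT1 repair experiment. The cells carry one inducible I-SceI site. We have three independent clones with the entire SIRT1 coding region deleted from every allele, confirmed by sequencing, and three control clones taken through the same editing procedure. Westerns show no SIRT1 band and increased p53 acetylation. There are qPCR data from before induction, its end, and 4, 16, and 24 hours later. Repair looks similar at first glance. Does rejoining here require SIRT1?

Normal repair can mislead after a knockdown, because a residual pool that barely shows on a blot may still supply one break. These clones have no SIRT1 coding sequence, so there is no such pool. Measuring SIRT1 occupancy would not change my interpretation, and I can do the ordinary repair comparison.

First, I will check the no-template wells, melt curves, and primer efficiencies, then average the technical replicates.

Second, I will calculate the intact fraction. For each sample, delta Ct is the Ct of the amplicon spanning the site minus that of an uncut reference locus. Subtracting the same clone's preinduction delta Ct gives delta-delta Ct. With efficiencies near 100%, the intact fraction is 2 raised to the negative of that value.

Third, I will compare cutting, estimated as one minus the intact fraction at the end of induction. A clone that was cut less could otherwise appear to repair better.

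Fourth, I will calculate recovery at each later time as (intact fraction at that time minus intact fraction at the end of induction) divided by the fraction cut. I will also check growth and viability records, because overgrowth by uncut cells can resemble repair.

Fifth, I will plot every clone's curve and estimate the difference between genotypes with a confidence interval, treating clones as the biological replicates. I will examine the early point as well as the endpoint, since slower repair can catch up. If the interval is wide, I will say how large a defect it still allows.

If cutting is comparable and the interval excludes a meaningful defect, I will write that SIRT1 is not required for rejoining this break in these cells. That statement covers rejoining as measured by this PCR, which does not assess junction accuracy. I can start the figure with the data already in hand.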